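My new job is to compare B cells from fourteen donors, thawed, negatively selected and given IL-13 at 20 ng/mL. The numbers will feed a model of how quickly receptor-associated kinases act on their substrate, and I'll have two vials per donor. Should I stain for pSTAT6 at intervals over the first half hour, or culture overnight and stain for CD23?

A signal read within minutes makes me pause, because early events flatter a system whenever the outcome of interest needs later steps that can fail separately. These cells offer a way for that to happen. Donors carry differing amounts of a truncated IL-13Rα1 that supports STAT6 phosphorylation while suppressing later gene induction. If I were ranking functional responses, I'd need next-day CD23 over an untreated culture of the same age.

But that error requires a conclusion reaching beyond the step measured, and this model stops at the kinases and their substrate. A donor who phosphorylates STAT6 quickly and never induces CD23 is still correctly recorded as quick. Overnight CD23 couldn't give me that rate at all.

I'll run the pSTAT6 time course, with the usual unstimulated tube for each donor.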